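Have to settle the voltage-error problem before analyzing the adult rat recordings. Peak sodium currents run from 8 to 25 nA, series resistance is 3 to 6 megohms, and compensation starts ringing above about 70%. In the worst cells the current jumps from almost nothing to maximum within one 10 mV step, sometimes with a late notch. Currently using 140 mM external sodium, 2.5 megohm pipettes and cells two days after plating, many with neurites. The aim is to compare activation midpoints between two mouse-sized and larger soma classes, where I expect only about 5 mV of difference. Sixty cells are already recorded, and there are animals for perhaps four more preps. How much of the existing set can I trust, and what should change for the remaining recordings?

I wouldn't trust any of the sixty for a 5 mV comparison. At 70% compensation, your peak errors span about 7 to 45 mV, and larger currents shift midpoints negative, potentially manufacturing your size difference. Jumps and notches indicate clamp escape. Keep smoothly activating cells as pilot data, since offline correction won't rescue them.

Drop external sodium to about 20 mM, substituting choline, with 5 mM inside, and adjust until peaks are below 3 nA. Use 1 to 1.5 megohm pipettes, and record neurite-free cells 4 to 12 hours after plating.

Optimize early in the first prep, then interleave both classes using 5 mV steps, accepting only residual errors under about 2 mV. If these are DRG neurons, separate TTX-sensitive and resistant currents, whose proportions vary with size.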